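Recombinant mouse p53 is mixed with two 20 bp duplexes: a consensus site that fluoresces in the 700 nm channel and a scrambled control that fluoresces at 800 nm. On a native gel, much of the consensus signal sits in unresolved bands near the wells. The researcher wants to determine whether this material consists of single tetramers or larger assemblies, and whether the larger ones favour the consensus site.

Ordinarily one would crosslink, size the protein in SDS, and assume the DNA had escaped because glutaraldehyde barely reacts with duplexes. That assumption discards useful signal, since some probe stays with mildly fixed p53.

Consider an assembly of n tetramers. Fixation preserves it, and each duplex adds only about 12 kDa, so position mainly reports n. The first rung lies near 260 kDa, with others every 200–250 kDa.

Its dye signal is D(n) = b × N(n) × L(n) × r(n), where b is dye brightness, N counts assemblies, L is duplexes per assembly and r is the fraction retained. Dye above background thus requires that the assembly carried DNA. Within one channel, R = D(2) / D(1) cancels brightness. Since r is unknown, neither affinity nor absolute stoichiometry follows.

To obtain these signals, treat the mixture with 0.025% glutaraldehyde for 20 minutes and run it unheated on a 4–12% MOPS SDS gel at 4°C. Record both channels, then stain to locate the protein. Either duplex can label single tetramers, so judge preference higher up. A good site should give R around 0.6, and scrambled DNA about a quarter or less.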